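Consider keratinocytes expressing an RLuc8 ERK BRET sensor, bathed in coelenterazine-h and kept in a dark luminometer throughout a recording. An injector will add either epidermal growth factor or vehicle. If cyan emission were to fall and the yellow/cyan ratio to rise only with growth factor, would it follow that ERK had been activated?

Divide background-subtracted yellow by background-subtracted cyan, and compare the change from baseline with that in vehicle wells. This follows from how the photons arise. RLuc8 oxidizes its substrate, and the energy either leaves as cyan light or passes to the yellow acceptor. Phosphorylation by ERK changes the sensor's shape and favors transfer, so cyan loses what the acceptor gains. Sensor abundance and gradual substrate consumption scale both channels together and largely cancel in the quotient.

The inference fails when something else changes the balance of colors. Several seconds of 440 nm illumination, as might be used for an optogenetic switch, does this by transiently dimming cyan and raising the ratio independently of ERK. These keratinocytes stay in darkness, however, so that effect has no trigger. The vehicle wells account for the injection itself.

For each well, calculate R/R₀ − 1, where R is the ratio and R₀ its mean before injection, then subtract the vehicle average at the matching time. Take the remaining increase as ERK activation by the growth factor.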